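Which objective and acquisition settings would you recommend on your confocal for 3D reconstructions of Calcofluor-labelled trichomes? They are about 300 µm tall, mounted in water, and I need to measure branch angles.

I'd use a 20x or 25x water immersion objective with an NA of about 0.8 to 1.0 and ideally at least 1 mm working distance. Matching the immersion to your mountant matters most, because a mismatch distorts depth and therefore angles. I don't have a confocal of my own, so check which lenses your facility has. A dipping lens is equally good for uncovered samples on an upright stand.

These are sensible starting settings:

- Excite at 405 nm with low power and collect at about 420 to 480 nm.
- Set the pinhole to 1 Airy unit.
- Use 1024 × 1024 pixels at about 0.5 to 0.6 µm each, tiling if branch tips leave the field.
- Take 1 µm steps with 10 to 20 µm spare at each end, giving roughly 330 slices.
- Record at 12 or 16 bits, with 1 to 2 µs dwell time and twofold line averaging. Avoid saturation, and ramp the laser with depth if needed.

Support the coverslip on a spacer of about 500 µm, since even slight squashing changes the angles. Use a No. 1.5 coverslip and adjust the correction collar if there is one. If the trichomes drift, embed them in 0.5 to 1% low-melting agarose.

If you only have dry lenses, a 10x/0.4 with 2 to 3 µm steps is adequate for long branches. The stack will look compressed, so multiply the z spacing by about 1.33, unless the software already corrects it. Avoid oil objectives at this depth.

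Measure in 3D, because projections give misleading angles. In Fiji, check the voxel calibration, trace the branch centrelines with SNT, and calculate angles between vectors running a fixed distance, say 50 µm, from each junction. Before collecting the full set, image one trichome in two orientations. If its angles agree within a few degrees, your depth scaling is good enough.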